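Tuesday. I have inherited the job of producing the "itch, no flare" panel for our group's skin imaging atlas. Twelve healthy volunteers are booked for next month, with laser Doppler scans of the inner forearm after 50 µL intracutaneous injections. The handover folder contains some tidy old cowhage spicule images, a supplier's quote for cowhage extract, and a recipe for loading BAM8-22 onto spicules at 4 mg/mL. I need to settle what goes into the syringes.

The extract is tempting, but those tidy images only tell me what spicules do. A needle probably carries cowhage down to mechano-insensitive C-fibre endings that spicules miss, and these drive axon-reflex flare. I should expect upwards of 10 cm² of raised perfusion instead of about 1 cm². That would ruin the panel, so I will not order it.

β-Alanine at 8.9 mg/mL is my first choice. I hesitate over BAM8-22 because it can liberate histamine from mast cells, but at a low dose that should mean a little local redness at most. It stays, at 0.04 mg/mL. The folder's recipe is a hundred times too concentrated for injection. Both agents go into synthetic interstitial fluid at pH 7.4.

None of this has been widely replicated, so I will run a pilot with vehicle and histamine sites, scanning at baseline, 1.5 and 3.5 minutes. I will take the larger area above baseline noise and check a cut-off near 1 cm² against those controls. Any trial that spreads, or whose itch peaks below 1 out of 10, gets reviewed before entering the atlas.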